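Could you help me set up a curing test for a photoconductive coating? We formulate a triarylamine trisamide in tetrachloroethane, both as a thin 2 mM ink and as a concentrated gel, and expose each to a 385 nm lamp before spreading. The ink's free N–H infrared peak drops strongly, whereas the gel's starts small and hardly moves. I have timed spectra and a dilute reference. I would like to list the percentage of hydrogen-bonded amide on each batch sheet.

For the exposed ink, the sheet should give a maximum. Your lamp can oxidise triarylamines in this solvent, and the resulting radical cations appear to gather neutral molecules into mixed-valence aggregates. A few percent of radicals can thus remove several times their share of free N–H intensity, making an ink look cured with little new bonding.

1. Split each batch. Measure one portion just before exposure, and keep the other dark with the same timing and temperatures, because the ink may assemble on standing.

2. Convert each spectrum using α = 1 − A/(cℓε). A is the free N–H area near 3433 cm⁻¹, c is total molecular concentration, ℓ is path length and ε is the integrated molar absorptivity of your reference, which must be neutral and fully dissociated.

3. Follow stacks near 3290 and 1655 cm⁻¹. Log the broad 3200 and sharp 1566 cm⁻¹ features separately as oxidation, and never add the former to bonded N–H.

4. Normalise and compare the time courses at 1566 cm⁻¹ and 820 nm with radical content from TEMPO-calibrated EPR. If N–H loss keeps pace, your test may be tracking oxidation. Taking off the radical percentage will not repair it, since that ignores the affected neutral molecules.

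5. Write: "Bonding was X% before exposure and at most Y% afterwards, a gain of at most Y − X points, with R% radicals."

6. Describe the ink as cured through hydrogen bonding only if both stack bands exceed the dark portion's and scattering supports assembly. Measure soon, as radicals decay, and remember that scattering can miss small aggregates.

The distinction matters less for your gel, which appears largely assembled already. The evidence behind this advice covers very few compounds, so use your time series to confirm the band positions and the size of the effect in your formulation.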